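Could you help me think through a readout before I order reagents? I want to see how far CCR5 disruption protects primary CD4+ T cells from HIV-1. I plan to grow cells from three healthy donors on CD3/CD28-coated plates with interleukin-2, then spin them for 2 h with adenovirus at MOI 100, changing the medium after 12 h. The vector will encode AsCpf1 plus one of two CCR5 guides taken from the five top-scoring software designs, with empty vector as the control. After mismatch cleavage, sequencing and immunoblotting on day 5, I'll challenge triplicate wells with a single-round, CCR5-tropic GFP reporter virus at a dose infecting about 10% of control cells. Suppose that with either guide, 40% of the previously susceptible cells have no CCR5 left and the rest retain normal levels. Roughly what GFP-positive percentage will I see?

A single-round reporter virus enters a cell, integrates and expresses GFP, but cannot spread. At a dose infecting only 10% of cells, few receive more than one infectious particle, so the GFP-positive fraction scales almost directly with the fraction that can be entered. A CCR5-tropic envelope needs CCR5 as its coreceptor, which means that cells lacking it are essentially resistant, while those with normal levels are infected at the usual rate.

You should therefore see about 6% GFP-positive cells with either guide, since 60% of the susceptible cells remain and 0.6 × 10% = 6%. That is a 40% relative reduction from the empty-vector control.

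AsCpf1 could also cut similar sequences elsewhere in the genome. To shift this number, though, those cuts would have to occur in a sizeable share of cells and disrupt something that affects infection or GFP expression within days. That is unlikely with a fairly specific nuclease and high-scoring guides. Two different guides would also generally have different off-target sites, so agreement between them would point to CCR5 as the cause.

Donors will differ in baseline infection, so express each result relative to that donor's own control and expect a ratio near 0.6. A donor at 8% should fall to roughly 5%, and one at 12% to roughly 7%. Triplicate wells with around 10,000 live cells recorded from each should resolve that drop comfortably.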